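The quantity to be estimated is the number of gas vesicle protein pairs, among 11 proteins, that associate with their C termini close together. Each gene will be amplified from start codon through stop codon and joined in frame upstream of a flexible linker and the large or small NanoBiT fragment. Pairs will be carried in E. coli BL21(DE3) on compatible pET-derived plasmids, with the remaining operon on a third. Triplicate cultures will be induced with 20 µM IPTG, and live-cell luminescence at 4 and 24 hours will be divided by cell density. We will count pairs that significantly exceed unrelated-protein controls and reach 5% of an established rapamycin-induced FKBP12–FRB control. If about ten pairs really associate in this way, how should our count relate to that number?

I'll follow one gene through to the light it should produce. The amplicon runs from the start codon through the stop codon, so the native stop sits between the gene and the linker. Transcription carries on through the NanoBiT sequence, but the ribosome terminates at that stop, however correct the reading frame. I get an ordinary, untagged gas vesicle protein, and the linker and reporter fragment are left untranslated. The proteins may still associate, but they carry nothing that can report it.

Could readthrough rescue this? It is typically around a percent or less, and both partners need it, so doubly tagged pairs would be very roughly one in ten thousand or fewer. Any fragments made by internal initiation would lack their gas vesicle partners and add only background. Neither route should give specific signal approaching 5% of FKBP12–FRB, and longer induction or dividing by density won't help. That established control will still glow, making the assay look healthy.

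I therefore expect a count of about zero, even with ten true pairs, because the fusions are essentially never made. I would redesign the reverse primers to omit each stop codon, sequence the junctions and confirm full-length fusions before screening.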